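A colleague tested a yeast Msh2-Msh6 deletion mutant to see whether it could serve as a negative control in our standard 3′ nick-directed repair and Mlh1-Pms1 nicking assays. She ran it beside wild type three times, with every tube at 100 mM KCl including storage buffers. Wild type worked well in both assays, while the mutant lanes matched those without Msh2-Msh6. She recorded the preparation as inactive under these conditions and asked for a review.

Testing in a single buffer is customary, and its weakness is that it can flatter a mutant. An endonuclease activation defect may vanish at 100 mM KCl and emerge at 140 mM, so an apparent pass needs checking at both.

Her mutant, however, already fails both assays at the forgiving concentration, with salt matched and wild type working. There is no apparent proficiency for low salt to explain. Her reading stands without a second concentration. She should report (mutant − background)/(wild type − background), state the KCl, and use the preparation as her negative control.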